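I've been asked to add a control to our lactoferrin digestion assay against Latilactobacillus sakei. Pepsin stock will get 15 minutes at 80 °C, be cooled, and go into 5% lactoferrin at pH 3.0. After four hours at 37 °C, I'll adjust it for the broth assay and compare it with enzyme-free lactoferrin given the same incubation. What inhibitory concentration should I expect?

There is a heating step upstream of an activity measurement, and such steps can silently remove the more vulnerable parts of a preparation. These very conditions, used to stop a lactoferrin digestion, can leave the product about twentyfold less antibacterial than raising the pH to 8.0 does. Lactoferricin survives, but other fragments may not.

However, the antibacterial material has to be present during the heating to be harmed by it. In my control, only pepsin goes into the bath, and it is cool before it meets the substrate. The lactoferrin never gets above 37 °C.

I therefore expect essentially undigested protein, inhibiting at the same concentration as the enzyme-free sample, give or take one twofold dilution. I'll heat the pepsin as written and run the two side by side.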